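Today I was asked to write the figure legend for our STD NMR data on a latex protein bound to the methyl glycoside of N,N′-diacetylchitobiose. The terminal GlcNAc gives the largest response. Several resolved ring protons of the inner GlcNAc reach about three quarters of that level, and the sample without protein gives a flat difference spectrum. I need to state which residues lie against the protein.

A rushed legend could drop a required sugar if that sugar were silent, since hydroxyl contacts and overlapped protons easily escape notice. Had I seen only the terminal residue, I would test its methyl glycoside and a linkage isomer before calling it sufficient. But my inner GlcNAc responds clearly, so I am dismissing nothing on the strength of silence. I can read this map in the normal way. I will write that both residues lie close to the protein, with the strongest transfer to the terminal one.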